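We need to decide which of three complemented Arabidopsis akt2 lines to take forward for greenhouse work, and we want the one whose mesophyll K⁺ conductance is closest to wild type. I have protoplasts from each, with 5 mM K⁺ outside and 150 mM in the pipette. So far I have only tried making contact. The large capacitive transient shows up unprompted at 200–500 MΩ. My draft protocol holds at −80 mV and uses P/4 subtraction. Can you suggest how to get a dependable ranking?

A transient like that appears when the patch breaks spontaneously, before a gigaseal develops. Keeping such protoplasts at −80 mV frequently leads to runaway inward current and cell death, so your ranking could rest on a few unrepresentative survivors.

Use a 0 mV command for every line, starting before the pipette lands. Expect the current to ease to a stable value, typically within ten minutes, and then test access and input resistance with small steps. Rest each cell at 0 mV for 20–30 seconds between sweeps. Drop P/4, because AKT2-like channels are largely open there and you would subtract the current you hope to have restored.

Step for one second to voltages from +120 to −160 mV, spaced by 20 mV, and append a 30 ms ramp from +70 to −70 mV. Plot linear ramp slope per membrane area against junction-corrected step voltage, and fit a Boltzmann curve with a constant background. Compare plateau minus background with wild type, including the uncomplemented mutant as a control.

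The zero hold has only one laboratory's experience behind it, so try it on wild type first and track losses by line.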